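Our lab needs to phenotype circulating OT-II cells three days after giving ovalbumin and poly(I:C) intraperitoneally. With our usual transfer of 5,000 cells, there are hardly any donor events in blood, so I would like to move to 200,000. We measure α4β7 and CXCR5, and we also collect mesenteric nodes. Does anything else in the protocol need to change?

You can increase the transfer, but keep a 5,000-cell group as a node control. Moving to 50,000 or 200,000 cells makes a greater proportion of donor cells in mesenteric nodes α4β7+ on day 3. People tend to assume that extra precursors compete and dampen this marker, so they mistake an overestimate for a cautious one.

Set up all three doses with the same immunization, and harvest on days 3 and 5. Use the nodes to measure the distortion, because low-dose blood is too sparse. At each time, take the high-dose percentage minus the low-dose percentage, with its confidence interval. The α4β7 gap should have closed by the later harvest. Do not expect a detectable change in CXCR5+ frequency or in relative egress, which is donor cells per gram of blood divided by donor cells in the nodes.

Use 50,000 if it gives you enough blood events, and describe the early α4β7 phenotype as dose-dependent. Support for this is limited to OT-II with this immunization, so titrate afresh for other systems.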